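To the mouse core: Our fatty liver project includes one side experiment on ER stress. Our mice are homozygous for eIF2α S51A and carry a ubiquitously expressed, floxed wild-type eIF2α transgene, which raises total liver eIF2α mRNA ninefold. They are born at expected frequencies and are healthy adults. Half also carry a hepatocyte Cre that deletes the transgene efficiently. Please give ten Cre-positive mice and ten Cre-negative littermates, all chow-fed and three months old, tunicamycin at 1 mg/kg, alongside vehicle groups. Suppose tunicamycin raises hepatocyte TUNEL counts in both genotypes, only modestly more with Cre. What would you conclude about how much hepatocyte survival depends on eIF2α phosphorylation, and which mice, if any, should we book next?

TUNEL would record dying cells in two engineered livers, whereas you want to know what a normal hepatocyte loses when it cannot phosphorylate eIF2α. The gap between genotypes measures that only if Cre removes the response and the Cre-negative mice retain a normal one.

The first condition looks sound. Deletion is efficient, and the remaining S51A protein cannot be phosphorylated at that site. Nonparenchymal cells keep the transgene, but you are counting hepatocytes. Vehicle groups cover baseline Cre toxicity, and increased death in both genotypes argues against inactive tunicamycin.

The second condition is less secure. Cre-negative hepatocytes mix mutant and transgenic protein, with ninefold the usual message. The mutant share alone need not matter, since phosphorylating a minority of eIF2 can inhibit eIF2B. Nor does ninefold mRNA mean ninefold protein. But surplus alpha subunit outside the eIF2 complex could disturb its phosphorylation or dephosphorylation, weakening translational control even with a strong phospho-eIF2α band. Normal births and healthy adults establish rescue under everyday demands, which says little about acute tunicamycin stress.

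A modest gap could therefore mean that phosphorylation contributes little, or that both groups are poorly protected. More of the same mice cannot separate these readings. Mice with normal endogenous eIF2α can: they should match the Cre-negatives if rescue is complete, and show less death if it is not.

I would conclude that the transgene protects modestly, leaving normal dependence on phosphorylation unmeasured. Incomplete rescue is unproven, but plausible enough that I would not call that dependence small. Book age-, sex- and background-matched wild-type mice without the transgene, treated with tunicamycin or vehicle alongside both existing genotypes. Include an early harvest for ATF4 and CHOP induction to check whether the Cre-negatives respond normally.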